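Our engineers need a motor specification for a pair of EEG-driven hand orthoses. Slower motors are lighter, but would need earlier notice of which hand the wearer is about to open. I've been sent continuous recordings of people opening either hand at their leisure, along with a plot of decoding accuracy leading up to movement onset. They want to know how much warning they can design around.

I should base the specification on past-only windows sampled regularly throughout waiting. I'll label them left, right or nothing within each candidate horizon, keep natural frequencies, and consider only horizons where EEG improves held-out log loss for both hand and timing.

Their plot omits false starts, so its rise might reflect only EEG relaxation time. Checking it requires simulating matched dynamics with randomly gated, rate-matched movements, since permuted labels cannot reveal this. The reasoning comes from simple models, so I'll request a live test before anyone orders motors.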